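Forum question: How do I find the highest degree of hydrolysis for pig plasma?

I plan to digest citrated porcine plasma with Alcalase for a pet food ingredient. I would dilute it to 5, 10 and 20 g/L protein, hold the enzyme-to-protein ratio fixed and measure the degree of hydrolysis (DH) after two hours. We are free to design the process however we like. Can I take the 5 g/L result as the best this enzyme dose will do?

Best answer: People usually dilute until DH stops rising and call that the maximum, but the plateau can sit well below what is attainable. With Alcalase, untreated citrated bovine plasma gives about a third less DH than dialysed plasma even at 5 g/L. Dialysis brings it to nearly 20% across 5–20 g/L.

That is established for cattle plasma, so test your pig material before running the series.

Dialyse half a batch in the cold against distilled water, using 14 kDa cellulose tubing. Change the water until conductivity is below 1 µS/cm, and keep the other half in the same refrigerator. Remeasure protein in both, and base dilutions and enzyme doses on those values.

Digest each in triplicate at 5 and 20 g/L. Use a free amino group assay to avoid titration artefacts. Subtract each preparation's own no-enzyme blank, since dialysis removes free amino acids.

A gain won't tell you the mechanism, but it is reason enough to adopt dialysis. If both halves digest well and thorough dialysis adds nothing, go ahead with plain dilution.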